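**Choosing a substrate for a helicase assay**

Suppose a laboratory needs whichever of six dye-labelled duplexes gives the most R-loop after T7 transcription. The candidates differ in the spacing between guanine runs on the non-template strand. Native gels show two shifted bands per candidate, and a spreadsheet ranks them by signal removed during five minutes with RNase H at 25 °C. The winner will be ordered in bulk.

Recalculate before ordering. Displaced strands that fold into short-looped G-quadruplexes can make R-loops partly resistant to gentle digestion, so the spreadsheet may bury the best substrate.

Rank candidates by (faster + slower band) / total DNA signal in the **undigested** lane. Accept bands that migrate well behind a quadruplex-only marker and disappear when ITP plus GMP replaces GTP. With 7-deaza-GTP plus GMP, only the slower should go.

Protection has not appeared in every laboratory's hands. Test your leading candidates by sampling digests over time at 25 and 37 °C.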